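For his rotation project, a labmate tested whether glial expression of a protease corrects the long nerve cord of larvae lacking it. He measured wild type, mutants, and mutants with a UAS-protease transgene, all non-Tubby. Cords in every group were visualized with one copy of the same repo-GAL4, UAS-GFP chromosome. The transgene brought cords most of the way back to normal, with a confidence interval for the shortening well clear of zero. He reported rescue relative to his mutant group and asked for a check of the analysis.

His comparison is sound. A rescue baseline becomes misleading when the rescued animals carry a driver that the comparison mutants lack. An insertion such as repo-GAL4 disrupts its host gene and can shift the phenotype itself, so its effect gets mixed up with that of the restored protein. Here, every larva received one copy of the same driver chromosome for imaging. Whatever that chromosome does to the mutant is already included in his baseline.

He should go ahead with the ordinary calculation. The length recovered is the mutant mean minus the rescue mean, reported with its confidence interval. Dividing that difference by the mutant mean minus the wild-type mean gives the fraction rescued. No new baseline cross is needed, and listing the full genotypes in the legend will make that clear to readers.

He can report that the transgene substantially shortens the cord in this background. The usual follow-ups for assigning the effect to glia, a UAS-only leak control and an independent driver, would build on this analysis as it stands.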